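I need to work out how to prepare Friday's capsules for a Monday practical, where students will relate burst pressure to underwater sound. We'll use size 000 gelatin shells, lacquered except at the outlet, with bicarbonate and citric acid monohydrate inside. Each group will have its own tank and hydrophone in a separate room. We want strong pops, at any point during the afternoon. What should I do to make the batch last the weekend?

Groups picking up each other's pops would be the first objection, but separate rooms dispose of that. Thinking through a single firing, though, I see that energy is being stored behind a wall that the bath is steadily working on. Such a wall holds less the longer it takes to load. Any preservative measure that slows loading could therefore shrink the very event I want to preserve.

My instinct would be to dry all the ingredients. But hardly any tank water gets through lacquer, and the water in the acid crystals helps get the gas going. Dried acid gives a later burst at roughly two-fifths of the pressure, probably because the wet gelatin has degraded in the meantime. The students could be left with faint pops and conclude that their hydrophones were at fault. Granulating or coating the powders would also make the gas come too slowly.

So the monohydrate stays undried, and it's the air I'll dry. On Friday I'll purge the glove box to 15–19% relative humidity and, inside it, fill each shell with about 230 mg of bicarbonate mixed with 190 mg of acid. I'll seal the seams with UV-curing glue, close the foil pouches before taking them out, and heat-seal them. They'll spend the weekend in a cupboard without desiccant, because chilling or desiccating embrittles the shells. On Monday I'll allow extra time for firing.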